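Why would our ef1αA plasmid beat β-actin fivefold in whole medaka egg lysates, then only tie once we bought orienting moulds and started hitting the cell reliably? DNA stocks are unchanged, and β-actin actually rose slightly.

Most likely your earlier injections often went into the yolk. These two promoters perform about equally in the medaka cell, but yolk injection raises ef1αA output severalfold and slightly lowers β-actin. The extra signal may come from the yolk syncytial layer, though that is unproven. A whole egg lysate counts protein made outside the embryo too, so hitting the cell reliably would remove ef1αA's advantage while giving β-actin a little more DNA where it works well. The slight rise in β-actin fits this and argues against a general problem with delivery or the assay. Both rankings could therefore be real, each for a different injection site.

A less likely possibility is that the effective dose changed. More DNA in the cell can push both constructs to a plateau, or kill the strongest expressers, compressing the difference. If so, a quarter of the dose should reopen the gap. Also check whether mounting has shifted the stage at injection, and dilute the lysates tenfold to exclude a saturated assay.

To settle it, split a clutch four ways, with each plasmid injected deliberately into either the cell or the yolk at the one-cell stage. Use about 20 eggs per group, matched volumes and a tracer such as phenol red, and repeat over three clutches. I would expect ef1αA to pull ahead again only in the yolk groups. Assay eggs singly and report activity per egg, since yolk dominates total protein and a few bright eggs can skew a pool. If you have a fluorescent reporter, look for signal spread over the yolk sphere, and check old photographs too. Otherwise, dissect a few embryos from their yolks and assay both parts.

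If you want maximum protein, inject ef1αA into the yolk and grind whole eggs at 24 h, using about a quarter more eggs to cover the lower survival. If you want to compare promoters in the embryo, keep the moulds and assay dissected embryos. Either way, record the injection site and avoid combining the old and new data.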